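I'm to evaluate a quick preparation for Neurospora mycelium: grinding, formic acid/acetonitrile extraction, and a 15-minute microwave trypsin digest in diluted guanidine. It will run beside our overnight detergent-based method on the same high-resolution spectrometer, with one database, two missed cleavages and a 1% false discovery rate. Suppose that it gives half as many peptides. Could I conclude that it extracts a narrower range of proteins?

Identical criteria sound fair, but they penalise whichever group less resembles the cases they were written for. Electrophysiologists face this with small, fragile cells, whose real proton currents would probably often fail amplitude requirements set for large ones.

My disadvantaged group could be the briefly digested peptides. If many retain three or more cleavage sites, the search will ignore them, and I'd blame extraction for material that actually reached the detector. So I couldn't draw that conclusion yet.

Bacterial digests made this way can be dominated by heavily miscleaved peptides, with about 2.4 times as many identified at five missed cleavages as at two. A similar effect in this fungus could explain the whole gap. To find out, I'll compare raw precursor mass distributions, which no search has trimmed. I'll then allow about 6,000 Da and sweep both preparations from two to five at the same false discovery rate, further if counts keep growing, and compare yields only at each one's plateau.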